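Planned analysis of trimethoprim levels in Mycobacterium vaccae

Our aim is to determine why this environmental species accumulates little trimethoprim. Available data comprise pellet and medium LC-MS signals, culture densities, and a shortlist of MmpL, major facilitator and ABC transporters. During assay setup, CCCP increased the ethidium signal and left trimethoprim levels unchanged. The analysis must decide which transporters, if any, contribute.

All three families will remain eligible, because CCCP can shift ethidium without revealing a drug's proton-driven export. Since the frequency of such misses is unknown, attribution will rest on genetics. For each knockdown, we will calculate R = depleted / undepleted trimethoprim accumulation, separately in live cells and in cells fixed to stop transport. Provided fixation controls pass, R reproducibly above one in live cells alone will suggest efflux, and elevation in both will suggest increased permeability. A candidate will advance only if restoring active protein lowers accumulation while a comparably expressed inactive version fails to.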